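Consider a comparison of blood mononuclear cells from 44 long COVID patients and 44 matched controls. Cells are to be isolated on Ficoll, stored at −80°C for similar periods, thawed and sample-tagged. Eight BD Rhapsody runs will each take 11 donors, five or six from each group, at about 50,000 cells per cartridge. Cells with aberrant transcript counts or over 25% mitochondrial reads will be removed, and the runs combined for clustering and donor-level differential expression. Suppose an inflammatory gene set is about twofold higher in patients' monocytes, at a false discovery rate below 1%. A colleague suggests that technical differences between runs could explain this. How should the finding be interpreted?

Let's draw eight boxes, one per run, and put five or six patients and five or six controls in each. Runs can certainly differ in capture efficiency, sequencing depth and background RNA, and those differences can make cells cluster by run. But the tagged donors within a box share a cartridge and library preparation, so a run effect falls on both groups.

How large would it need to be to fake our result? At worst, a run is split six to five, an excess of one donor in eleven. Even if all four patient-heavy runs read twice as high for these genes as the four control-heavy runs, we would get a group ratio of 68 to 64, or about 1.06. No shared shift of any size could push that ratio beyond six to five. That is far short of twofold. Run variation mainly adds noise here, and because we test donors, we aren't gaining false confidence by treating thousands of cells as independent.

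We should also consider handling, since monocytes can switch on inflammatory genes during isolation and thawing, and storage at −80°C can reduce their quality. To explain the finding, that stress would have to differ systematically between groups. With the same isolation method, similar storage times and common quality filters, we have no reason to expect such a difference.

We should interpret this as a real, roughly twofold higher expression of the inflammatory gene set in monocytes from these patients, which run differences do not plausibly explain. Including run in the donor-level model and plotting the patient–control difference within each run should show our colleague the same effect across cartridges. The finding is an association with long COVID, and does not by itself show that these cells cause the symptoms.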